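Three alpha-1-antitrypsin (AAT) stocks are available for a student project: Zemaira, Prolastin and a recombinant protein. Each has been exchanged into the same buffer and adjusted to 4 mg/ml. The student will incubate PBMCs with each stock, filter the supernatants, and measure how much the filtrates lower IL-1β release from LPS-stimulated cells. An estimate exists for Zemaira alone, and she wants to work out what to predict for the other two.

Filtrate activity tracks free Cys232, AAT's only cysteine, which is often disulfide-capped. Available thiol therefore equals protein molarity times the uncapped fraction, f. At 4 mg/ml, that is about 77 µM × f, so matching protein leaves f uncontrolled. Measure thiols fluorimetrically and calculate f = blank-corrected thiol concentration / 77 µM.

Zemaira's reducing purification leaves f high. Where f is low, as in Prolastin, predict essentially no suppression. ATP-triggered assays favor oxidized AAT and would give the reverse prediction. Evidence is sparse and no cutoff is validated, so pilot each stock beside Zemaira before assigning an effect size.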